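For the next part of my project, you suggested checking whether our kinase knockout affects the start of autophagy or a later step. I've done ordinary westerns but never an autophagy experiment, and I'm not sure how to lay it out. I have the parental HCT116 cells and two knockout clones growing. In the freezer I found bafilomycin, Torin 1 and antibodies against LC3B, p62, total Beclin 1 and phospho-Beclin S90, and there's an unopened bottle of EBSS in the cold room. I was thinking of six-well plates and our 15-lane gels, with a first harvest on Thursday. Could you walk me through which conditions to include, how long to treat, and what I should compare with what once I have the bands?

I'd give each line complete medium, EBSS or Torin 1, each with and without bafilomycin. That makes one six-well plate per line.

1. On Tuesday, seed about 300,000 cells per well, aiming for 70% confluence on Thursday.
2. On Thursday, refresh the medium two hours beforehand. Treat for two hours, using 250 nM Torin and 100 nM bafilomycin with matched DMSO. Rinse the EBSS wells twice with EBSS first.
3. Lyse on ice in 100 µL RIPA with protease and phosphatase inhibitors.
4. Load 15 to 20 µg, with parental and one clone on each gel, making twelve lanes plus ladder. Use 15% gels and 0.2 µm PVDF for LC3B, and 10% for p62 and Beclin. Include a loading control, and block phospho blots in BSA.

First confirm that bafilomycin raises parental LC3-II, and that EBSS or Torin raises it further. Then compare normalized LC3-II between lines within each treatment. For pS90, divide by total Beclin and compare EBSS or Torin with complete medium using only the lanes without bafilomycin. The drug can raise pS90 even in fed cells, which could mask the response.

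Less LC3-II with bafilomycin in the knockouts points to an early defect, especially if pS90 also rises less with EBSS alone. High LC3-II without bafilomycin that barely increases with it points to a later block. Either can raise p62. A defect with EBSS but not Torin suggests nutrient sensing upstream of mTOR.

Trust what both clones show across three runs, and blot promptly, since LC3 stores poorly.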